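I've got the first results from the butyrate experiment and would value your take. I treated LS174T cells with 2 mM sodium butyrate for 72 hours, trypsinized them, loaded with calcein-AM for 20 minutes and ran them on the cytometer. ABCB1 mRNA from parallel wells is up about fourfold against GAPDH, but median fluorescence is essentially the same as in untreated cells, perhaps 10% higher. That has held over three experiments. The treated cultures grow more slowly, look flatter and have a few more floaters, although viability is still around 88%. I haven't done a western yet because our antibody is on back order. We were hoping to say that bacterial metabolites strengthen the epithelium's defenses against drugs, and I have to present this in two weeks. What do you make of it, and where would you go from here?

You've shown mRNA induction, but calcein alone can't tell you whether efflux changed. Butyrate can increase cell size and may raise the esterase activity that makes the dye fluorescent, masking extra pumping. Alternatively, surface P-gp may still be too low to matter.

I'd run both groups with and without 1 µM tariquidar, added 15 minutes before 0.25 µM calcein-AM, gating on live singlets. A larger inhibited-to-uninhibited ratio after butyrate supports more P-gp activity, but faster hydrolysis can shrink that ratio too. Include a P-gp-positive line if possible. If the ratio doesn't rise, or both are near one, try the more sensitive rhodamine 123 efflux assay, which needs no esterase, and borrow UIC2 antibody for surface staining.

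Check raw Ct values and a second reference gene, since butyrate can shift GAPDH. Try 0.5 and 1 mM too, as your cultures look mildly stressed.

For now, present "butyrate induces ABCB1 mRNA, with function under test."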